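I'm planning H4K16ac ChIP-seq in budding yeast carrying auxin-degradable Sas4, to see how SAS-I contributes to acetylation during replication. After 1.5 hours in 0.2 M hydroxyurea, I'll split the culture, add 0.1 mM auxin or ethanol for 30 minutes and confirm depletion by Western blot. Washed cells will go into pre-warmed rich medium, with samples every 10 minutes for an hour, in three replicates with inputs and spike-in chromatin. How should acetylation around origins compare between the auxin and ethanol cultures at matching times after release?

Let's start with what we measure, which is acetylated H4 per unit of DNA. Replication dilutes old H4K16ac with new histones, and SAS-I restores it. If SAS-I contributed nothing, the two cultures would dip and recover together.

Could different fork speeds imitate a defect? They would have to shift replication by a good part of our ten-minute interval. That seems unlikely with brief, low-dose auxin and loss of a nonessential acetyltransferase subunit, and our inputs show replication progress directly.

Early origins fire in hydroxyurea, so their nearest few kilobases can be replicated and acetylated before depletion. That softens the central difference but leaves the flanks and later origins informative.

Washing also removes auxin, allowing Sas4 to return. Resynthesis takes time, so early samples should hold, but the later gap could narrow. We should keep auxin in the release medium and blot the last sample.

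We expect lower H4K16ac in the auxin culture, with the deficit spreading outward behind the forks and appearing at late origins as they fire, while the ethanol culture restores the mark. After input and spike-in normalisation, matching times should give a fair comparison.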